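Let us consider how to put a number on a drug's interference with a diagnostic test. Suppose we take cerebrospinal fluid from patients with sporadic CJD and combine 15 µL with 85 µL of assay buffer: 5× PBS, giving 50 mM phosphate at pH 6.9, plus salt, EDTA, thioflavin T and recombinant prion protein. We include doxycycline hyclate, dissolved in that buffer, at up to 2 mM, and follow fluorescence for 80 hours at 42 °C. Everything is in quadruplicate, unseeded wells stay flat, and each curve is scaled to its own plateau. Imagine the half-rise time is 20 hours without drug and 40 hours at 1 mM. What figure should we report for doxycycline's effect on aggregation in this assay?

Thioflavin T fluorescence depends on how much fibril is present, how much dye binds and how much light gets through the well. Doxycycline is yellow, and at millimolar levels it could absorb excitation light, quench the dye or compete for binding. But if it did only that, with no effect on aggregation, you would see a dimmer curve with essentially the same timing. Scaling to each plateau cancels a constant signal loss, so the half-rise would stay near 20 hours.

The drug can also darken over days at 42 °C, which scaling would not cancel. However, progressive darkening suppresses late readings most, tending to bring the apparent half-rise earlier. Fluorescent breakdown products could add a late signal, but that should also appear in unseeded wells containing drug, and your unseeded wells stay flat.

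The hyclate is a hydrochloride, so acidification deserves a quick calculation. At 1 mM it releases roughly 1 to 1.5 mM of acid into about 43 mM phosphate, close to its best buffering range. That lowers the pH by roughly 0.05 units, whereas doubling the reaction time would plausibly take several tenths or more.

I would report that 1 mM doxycycline doubles the half-rise time, from 20 to 40 hours, equivalent to a 50% lower apparent aggregation rate when rate is defined as the reciprocal of that time. This is reasonably read as real slowing of seeded aggregation in this assay. The figure describes timing, so it does not mean that half as much fibril eventually forms.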